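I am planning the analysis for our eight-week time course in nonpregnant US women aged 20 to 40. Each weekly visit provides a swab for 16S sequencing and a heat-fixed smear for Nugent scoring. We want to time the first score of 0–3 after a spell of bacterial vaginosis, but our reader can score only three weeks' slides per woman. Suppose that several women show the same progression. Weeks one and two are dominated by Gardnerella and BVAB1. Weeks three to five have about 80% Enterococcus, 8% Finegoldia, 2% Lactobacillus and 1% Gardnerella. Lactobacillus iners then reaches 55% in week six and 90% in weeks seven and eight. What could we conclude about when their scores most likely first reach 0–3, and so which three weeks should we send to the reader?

Week six is the tempting answer, because Lactobacillus then becomes dominant. However, Nugent scoring counts cell shapes per field, so a low score need not coincide with Lactobacillus dominance.

Weeks one and two should score high, given Gardnerella and the curved rods of BVAB1. By week three, those contributions have largely vanished. Enterococcus and Finegoldia are Gram-positive cocci, which earn no points. A smear with no scored forms would receive 4 for absent lactobacilli, seemingly ruling out an early low score.

Yet 2% is not absence. Taking read shares as rough cell shares, a field of 300 bacteria would hold 300 × 0.02 = 6 lactobacilli, earning 1 point, and 300 × 0.01 = 3 Gardnerella, earning 2. Without curved rods, the total is 1 + 2 = 3. At 100 bacteria, two lactobacilli and one Gardnerella give 2 + 2 = 4. These weeks therefore straddle the threshold, and elongated enterococci might be counted as lactobacilli, lowering the score further.

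The opposite error is also possible. L. iners can appear short and Gram-variable, resembling Gardnerella, so week six could remain intermediate despite recovery. Reading only weeks five to seven could thus miss an earlier low score altogether.

The best working expectation is a first score of 0–3 as early as week three, while Enterococcus dominates. Confidence is only modest, since bacterial density is unknown, and week six or seven remains credible. Sequencing alone cannot date the crossing.

Send week three first. If it scores 0–3, send weeks two and four to confirm the transition and its persistence. Otherwise, send weeks five and six, accepting that a crossing in week four or after week six could only be bounded. Have the reader note predominant cocci separately, so that an early low score is not mistaken for Lactobacillus recovery.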